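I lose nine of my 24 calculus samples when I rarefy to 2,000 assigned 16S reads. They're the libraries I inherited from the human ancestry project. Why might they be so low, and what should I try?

My best bet is that those nine went through whole human genome capture, which can roughly halve the fraction of calculus 16S reads assigned to OTUs, for reasons that are still unclear. Ask for their protocols and raw FASTQs, then compare total reads, human fraction, duplication, read length, 16S yield and assignment rate with your other 15.

1. Capture can leave human content under 1% and 16S reads per million looking normal, so look for lower assignment and higher duplication. Shotgun sequence the pre-capture libraries, or rebuild from leftover extract or calculus. About 10 million reads each is a sensible start. If only captured libraries remain, budget about twice that, provided duplication is low.
2. Filtered files may contain little besides reads that mapped to human. If nearly everything maps, recover the original FASTQs.
3. Shallow sequencing gives normal 16S yield per million and normal assignment but low totals. Only around 0.1 to 0.2% of shotgun reads are 16S, so top up if duplication is low.
4. Short fragments or poor preservation also give plenty of candidate 16S reads but few assignments. Check adapter trimming, and try Kraken2 or MetaPhlAn, which use much more of the genome.

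If resequencing isn't possible, rarefy to 1,000 or 500 for broad comparisons, and check that your other 15 tell the same story at both depths. Keep the 2,000-read analysis alongside it. Phylum proportions can hold up after capture, but check finer ranks and diversity on a few captured and uncaptured pairs before pooling. Mark the nine on your ordination and check whether library source overlaps with site or period before interpreting differences.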